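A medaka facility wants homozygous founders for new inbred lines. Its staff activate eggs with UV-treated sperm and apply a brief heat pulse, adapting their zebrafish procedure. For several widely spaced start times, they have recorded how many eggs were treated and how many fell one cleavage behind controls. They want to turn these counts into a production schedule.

Picking the time with the most stalls could select a treatment that doubles many genomes and leaves few healthy fish. To see why, follow an egg through the experiment.

Of N treated eggs, S stall cleanly. Of these, M look normal later, and B of those inflate swim bladders. The useful yield is therefore

Y = B/N = (S/N) × (M/S) × (B/M).

The facility has measured only the first factor. In zebrafish, that factor reflects a block to the second centrosome duplication while DNA replication continues, which both early and late pulses achieve. The remaining factors reflect tolerance of heat at the stage treated. Neither stall frequency nor which cleavage stalls supplies them.

Zebrafish tolerance peaks in a gap of about two minutes between pronuclear fusion and first prophase, near 18 minutes at 28 °C. The established starts, about 13 and 22 minutes, flank it, so interpolating between them hides the peak. The search must therefore be finely spaced and anchored to stage.

1. Fertilize synchronously and hold the temperature constant.
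2. Fix unheated embryos every two minutes through first mitosis. Stain DNA, α-tubulin and γ-tubulin to identify the end of fusion.
3. Pulse sibling groups at two-minute intervals around that point, including the existing times. Use mesh-bottomed tubes, keep the pulse identical, and repeat across clutches. Record N.
4. Count regular embryos lagging by one division, whichever cleavage stalled, to obtain S. Exclude any with acellular patches.
5. Count M and B at ages suited to medaka. The zebrafish ages are one day and five to seven days.
6. Confirm diploidy with chromosome spreads and maternal origin by the absence of a paternal marker.
7. Compare all three factors and Y, then follow survival to adulthood.

The zebrafish window is only a hypothesis for medaka, and neither its clock time nor its heat dose can be assumed to transfer. Even in zebrafish, better health among selected embryos has not been shown to raise Y.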